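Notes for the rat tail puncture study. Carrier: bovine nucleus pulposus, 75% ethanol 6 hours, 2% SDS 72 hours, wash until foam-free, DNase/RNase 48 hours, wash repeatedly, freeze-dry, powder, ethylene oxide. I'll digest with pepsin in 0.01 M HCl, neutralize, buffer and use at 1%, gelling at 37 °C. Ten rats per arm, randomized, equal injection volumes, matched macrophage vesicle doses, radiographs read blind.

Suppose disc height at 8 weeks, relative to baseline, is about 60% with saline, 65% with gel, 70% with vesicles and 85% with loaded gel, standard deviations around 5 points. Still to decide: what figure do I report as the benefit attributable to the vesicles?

The comparison needs arms that differ only in vesicles. Loaded gel against saline gives 25 points, but that includes the carrier's contribution. Loaded gel against gel alone gives 20 points, and free vesicles against saline gives 10.

Could leftover SDS or ethylene oxide be killing disc cells and hiding some benefit? The material is extensively washed, and both gel arms share any residue. Gel alone also does no worse than saline, and vesicles achieve more in the gel than outside it, the opposite of what masking would predict. No adjustment is warranted.

With ten rats per arm and standard deviations of 5, each two-arm difference has a standard error of about 2.2 points. Simple addition of the separate effects predicts 75% for loaded gel, so the observed 85% suggests a further 10 points from combining them, perhaps through better vesicle retention.

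I will report the vesicle benefit as 20 percentage points of baseline disc height when delivered in gel (95% confidence interval roughly 15 to 25), alongside 10 points (roughly 5 to 15) without the carrier.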